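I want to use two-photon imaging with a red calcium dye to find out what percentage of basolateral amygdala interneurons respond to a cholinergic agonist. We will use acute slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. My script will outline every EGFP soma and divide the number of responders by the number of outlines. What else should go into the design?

Add a way to establish what each outlined cell is. About a third of green cells in these slices carry CaMKII, a principal neuron marker, so your script would mix excitatory cells into the percentage.

Begin with spare sections from about three mice. Stain for CaMKII together with GABA or GAD67, confirm strong CaMKII staining in nearby principal neurons, and score about 100 green cells per animal. The fraction with CaMKII but no GABAergic marker is p. As a first target, image at least N/(1 − p) green cells for N interneurons, or 150 for 100 if p is a third.

Shrinking the denominator by that fraction won't repair the result, because principal neurons may respond too. Save a z-stack of each field, fix and co-stain the slice, and match the cells to their traces. Where matching is impractical, patch cells after imaging with 0.2% biocytin and classify them by firing and recovered morphology, choosing them regardless of their response.

List principal and unidentified cells separately, and divide responding identified interneurons by all identified interneurons.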